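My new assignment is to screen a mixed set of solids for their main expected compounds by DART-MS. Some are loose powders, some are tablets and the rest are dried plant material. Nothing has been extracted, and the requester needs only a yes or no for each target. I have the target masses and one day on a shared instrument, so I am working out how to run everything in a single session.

My first thought is to contain the powders and hold everything else in forceps. But leaves and tablets also shed and suffer heat damage, and whatever reaches the inlet can reappear in the next spectrum. A tablet's carryover can rival its own signal. I will therefore put every sample inside filter paper, whose pores let desorbed molecules out while the solids stay put.

For each, I will use gloves to fold a 7 cm cellulose disc in half twice, load the tip and clamp it without glue or staples. A height stop will keep the tips on the gas axis within the 3 cm source-to-inlet gap.

I will begin with 30-second positive-mode runs in helium at 3 L/min. Powders get 20 mg at 200 °C and tablets go in whole at 300 °C, both with a 350 V grid. Plants get 10 mg at 350 °C and 50 V. These are only starting points, so I will tune on triplicates until the weakest target reliably exceeds three times the noise.

I also need empty-cone blanks at each setting and after strong samples. Faint ions may lose half or more of their signal-to-noise, so trace questions will go to LC-MS/MS.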